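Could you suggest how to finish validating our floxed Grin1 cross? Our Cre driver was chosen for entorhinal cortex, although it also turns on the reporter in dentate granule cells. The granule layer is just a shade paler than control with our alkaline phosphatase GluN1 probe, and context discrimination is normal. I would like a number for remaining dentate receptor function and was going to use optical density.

Get that number by scoring single granule cells. Deletion happens cell by cell and the stain is nonlinear, so slight pallor and normal behavior could conceal loss in as many as half or so. In several mutants and floxed controls, record spontaneous currents near −77 mV without magnesium, adding 15 µM glycine and GABA blockers. Call a cell positive if slow events persist in 20 µM NBQX and disappear in 50 µM D-AP5, and negative if it has only fast events that NBQX removes. Confirm that essentially all controls are positive, then report the negative fraction.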